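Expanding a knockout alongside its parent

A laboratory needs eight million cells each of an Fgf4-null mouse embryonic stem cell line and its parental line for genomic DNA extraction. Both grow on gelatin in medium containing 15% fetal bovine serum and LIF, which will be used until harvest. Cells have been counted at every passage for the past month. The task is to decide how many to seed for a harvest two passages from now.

Use the ordinary expansion calculation. For each line, divide cells harvested by cells seeded at recent passages to obtain the fold expansion, F. To collect N cells after k passages of the same length, seed at least N/F^k. If F were 5, eight million cells would require 320,000 at the start, with all progeny carried forward. Add a margin for handling losses.

The genotype calls for extra planning in one particular setting. During prolonged culture in serum-free 2i+LIF, Fgf4-null cells can proliferate far more slowly than their parent, even though the medium already inhibits MEK. Laboratories using that system should maintain the mutant with 10% fetal bovine serum and withdraw it at least a day before experiments. That advice rests on limited practical experience and does not establish a defect in other media.

These cultures, however, remain in conventional serum+LIF until harvest, so they never meet that condition. DNA extraction also gives no reason to withdraw serum. Keep the present medium, seed according to the counts and harvest as usual.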